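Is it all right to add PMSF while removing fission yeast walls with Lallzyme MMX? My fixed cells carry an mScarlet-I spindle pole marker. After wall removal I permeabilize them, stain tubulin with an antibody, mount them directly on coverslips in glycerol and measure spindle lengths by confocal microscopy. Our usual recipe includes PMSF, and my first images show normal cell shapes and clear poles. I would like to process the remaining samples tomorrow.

Yes, carry on with your recipe. PMSF can cause trouble when cells must swell in an expansion gel after very little proteinase K, because Lallzyme's weak protease seems to help break up their fixed interiors. Your cells go straight onto coverslips, so they need no such homogenization. You only need the wall opened enough for antibodies to enter, and the enzymes that digest its polysaccharides do that job. Add the PMSF fresh, since it decays in water, treat all samples alike, and measure pole-to-pole distances as usual.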